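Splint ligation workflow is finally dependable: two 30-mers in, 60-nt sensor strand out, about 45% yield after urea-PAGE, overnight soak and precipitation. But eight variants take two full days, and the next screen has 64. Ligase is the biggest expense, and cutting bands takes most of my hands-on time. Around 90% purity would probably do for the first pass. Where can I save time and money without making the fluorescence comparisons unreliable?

I'd scale the ligations down, move them into a plate with a bead cleanup, and reserve preparative PAGE for the hits. Work out how much sensor the screen needs and make about three times that. First, though, get a quote for 64 full-length oligos. If they're unlabelled, buying them may beat ligating, although desalted 60-mers will probably fall short of 90% purity.

To save ligase, try your current concentration, a third and a tenth on one good and one awkward variant, for one hour and overnight. Nick sealing is efficient, so you can often cut back substantially. Anneal first, and judge conversion on an analytical gel, since your 45% includes extraction losses. If one half carries the dye, make it limiting, at roughly 1:1.2:1.5 labelled half to splint to unlabelled half, so little fluorescent starting material remains.

For cleanup, try SPRI beads at a final 7.5% PEG and 41% isopropanol, where 60-mers mostly bind and free 30-mers barely do. Per 50 µL sample, add 87 µL beads (20% PEG, 2.5 M NaCl) and 95 µL isopropanol. The cutoff is steep, and dyes, duplexes or PEG in the ligase buffer may shift it, so compare 38, 41 and 44% at constant PEG on a denaturing gel. Lower favours purity and higher favours yield.

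Annealed splint can still come through, carrying unligated halves and altering sensor folding. If it does and your design tolerates it, put biotin on the unlabelled half, capture on streptavidin, and wash briefly with dilute NaOH to remove splint and free labelled half. That suits an on-bead assay with an alkali-stable dye. For a solution assay, I'd use a biotinylated splint, capture the complex, and wash warm enough to shed the short-armed unligated halves while the product stays bound. Then release it with about 20 mM NaOH and neutralise. The wash temperature needs a short trial, and this works best when the variants share a junction.

Before committing, make your existing eight variants your chosen way and compare them with the PAGE-purified versions for purity, background, fold response and ranking. In the screen, match concentrations, compare each sensor's response with its own baseline, and include a no-ligase control and an independently prepared reference in triplicate. Check all 64 on analytical gels, because poor ligation can masquerade as poor sensing.

If the shortcut changes the ranking, keep PAGE but run the gels in parallel, crush the slices, elute for two hours at 50 °C, and desalt in a plate.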